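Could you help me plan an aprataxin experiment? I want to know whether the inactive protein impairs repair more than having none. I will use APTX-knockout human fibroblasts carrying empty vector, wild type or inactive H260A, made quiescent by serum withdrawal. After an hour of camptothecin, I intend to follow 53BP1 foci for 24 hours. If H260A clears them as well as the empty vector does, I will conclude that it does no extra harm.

Add neutral comets for all three lines, under exactly the treatment used for foci, and run them even if H260A clears its foci.

The outcome you would read as harmless is the one to check. In quiescent RPE-1 cells, inactive TDP1 H263A sheds camptothecin-induced foci much as the knockout does. By comet, with the drug doubled, it is worse even than H493R, whose foci persist. Aprataxin is another enzyme and could well differ, but matching counts alone would not establish your conclusion.

Start with 25 µM for one hour and confirm that foci are countable. If you change the dose, change it for both assays. Use one dish format, sampling untreated, at washout and after 24 drug-free hours. Electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for an hour, comparing tail moments within each line. Follow up a disagreement by counting fragments after premature chromosome condensation.

If H260A retains more tail above baseline than empty vector, report it as worse than deletion, even with equal foci.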